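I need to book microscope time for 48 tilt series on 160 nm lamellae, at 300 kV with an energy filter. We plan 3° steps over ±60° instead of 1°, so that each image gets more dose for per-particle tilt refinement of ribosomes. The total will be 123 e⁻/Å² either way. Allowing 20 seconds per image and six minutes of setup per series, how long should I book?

Extra radiation damage is the obvious worry, but the total exposure is unchanged.

What catches my eye is the hope that brighter images of a slab will yield finer detail. Counts can't restore a pattern that cancels between depths, which is probably why more dose raises CTF scores on lamellae without extending the fitted resolution. If we were counting on longer fits, I'd look at thickness before booking anything.

Our dose is meant for per-particle refinement, though, which has to locate each ribosome in each noisy image. That step does appear to benefit, and 3° is the recommended default for ribosome averaging under these conditions.

So I'll schedule it as written. There are 120/3 + 1 = 41 images at 3 e⁻/Å² each, taking just under 20 minutes per series with setup. I'll book 16 hours.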